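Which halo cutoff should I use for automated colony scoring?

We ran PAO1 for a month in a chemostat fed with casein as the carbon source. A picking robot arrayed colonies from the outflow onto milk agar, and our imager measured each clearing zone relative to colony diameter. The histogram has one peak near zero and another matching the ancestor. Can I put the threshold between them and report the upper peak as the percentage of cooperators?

That percentage could include cheaters, wherever you draw the line. Your imager mainly measures the endoprotease LasB. Mutants in rpoS give ancestral-looking zones while relying on other cells for PaAP, an aminopeptidase also required on casein. They can approach a quarter of a population, although evidence is limited and comes from serial transfer, so measure it in your chemostat.

Have the robot pin the entire array onto M9 agar made without ammonium, supplying 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the sole nitrogen source. Put wild type and known rpoS and lasR mutants on each plate, and image after 24 hours at 37°C. Upper-peak colonies with faint or absent growth are candidate rpoS cheaters. Add them to lower-peak colonies that also fail on 0.1% adenosine as sole carbon source after 48 hours.

Then audit each group, including colonies that passed everything. Sequence rpoS, test solo growth on casein, and compete marked clones at 1:99 against a psdR-matched producer for 24 hours. Cheating means doing poorly alone while increasing in frequency in the mixture.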